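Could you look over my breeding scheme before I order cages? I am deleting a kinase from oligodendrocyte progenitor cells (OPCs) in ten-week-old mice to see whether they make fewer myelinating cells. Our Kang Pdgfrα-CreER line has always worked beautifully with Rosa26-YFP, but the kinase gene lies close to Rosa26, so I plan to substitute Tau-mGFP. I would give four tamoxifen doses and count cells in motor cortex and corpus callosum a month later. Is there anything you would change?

Specificity in lineage tracing belongs to the driver and reporter as a pair, so your clean YFP sections cannot vouch for this cross. Kang with Tau-mGFP can light up tissue throughout the brain, at day 7 as well as day 30, leaving no separate cells to score. Dropping to one dose is unlikely to rescue it.

I would import the Rivers Pdgfrα-CreERT2 line for the tracing, checking the stock's provenance carefully. The warning rests on little evidence, so look at a few animals on both days, with vehicle-only and Cre-negative controls, and expand once you can distinguish individual cells.

Some OPCs will be green along with their offspring. Identify them by PDGFRα, check that their labeled fraction matches across genotypes, and divide the remaining cells by whether they bear internodes.

Rivers reaches only about half of OPCs, which could dilute your phenotype, so measure kinase loss independently of GFP. Then repeat the test with Kang, omitting Tau-mGFP. Give 0.2 mg/mL EdU in drinking water for about 24 days from day 7, verify that almost every OPC is labeled, and compare densities of EdU-positive, CC1-positive cells.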